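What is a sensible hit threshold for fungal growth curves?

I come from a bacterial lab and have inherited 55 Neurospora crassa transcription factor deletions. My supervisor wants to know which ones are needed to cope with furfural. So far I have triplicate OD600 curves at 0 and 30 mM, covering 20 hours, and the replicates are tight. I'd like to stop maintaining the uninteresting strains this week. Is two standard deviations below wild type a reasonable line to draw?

Hold on to all 55 for now, because no OD threshold can recover a defect that the wells never displayed. Neurospora deletions can be distinctly furfural-sensitive as colonies on agar and unremarkable in a reader. One plausible reason is that the first day's turbidity says little about sustained hyphal extension. This is known from only a couple of genes, so I can't give you a miss rate, but the following will reveal it for your set.

Start by running wild type at 0, 15, 30 and 60 mM, on agar and in liquid. Pick a moderate and a severe dose for each, as 30 mM alone may hide differences. Stay with one carbon source.

Next, spot the same number of conidia for each strain on plates with and without furfural. Do three independent repeats with wild type alongside. Follow the radius for several days, and be patient at 60 mM, where nothing may move until late on day two. Record the delay and take the slope only after growth starts. Then calculate:

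S = (mutant treated slope / mutant control slope) / (wild-type treated slope / wild-type control slope)

An S under one means furfural hurts the mutant disproportionately, even if it is a slow grower anyway.

Repeat the liquid runs at your chosen doses, sampling every 15 minutes for about 20 hours. After subtracting matched blanks and the first reading, extract two numbers. Lag delay is the treated time to detectable growth minus the control time. Inhibition is 1 − treated/control final OD. Avoid area under the curve, which lumps them together.

Now draw your lines, using wild-type variation for each measure. A strain that repeatedly crosses any one is a hit, and only those clean in both formats can go.

Finally, count germlings at four and six hours to see whether the trouble starts early, and complement each hit under the conditions that exposed it. Check it on your eventual substrate too, since that affects tolerance. Constitutive expression is also worth trying, as it may increase resistance.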